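At about one transcript per million, a gene leaves few reads in a tumour's sequencing data. Two standard pipelines can then rank the same patients quite differently and disagree about whether the gene predicts survival, possibly because decisions about assigning reads rival the biological variation.

The age of a plant family, calibrated with one distant fossil, can also move by millions of years when its sequences are reassembled and realigned. Its bootstrap interval gives no warning, since each replicate reuses the original processing. Both fields calculate uncertainty after an influential choice has been frozen.

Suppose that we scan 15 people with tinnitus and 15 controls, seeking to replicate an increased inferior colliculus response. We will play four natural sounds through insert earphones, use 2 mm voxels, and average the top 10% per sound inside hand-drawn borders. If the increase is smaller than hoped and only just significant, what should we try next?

Here too, the interval describes variation among people under one analysis, and leaves out variation among analyses.

- The scans correspond to the raw reads.
- The borders and voxel rule correspond to the pipeline or alignment.
- The group difference corresponds to the survival estimate or age.

Recruiting more people might therefore turn a method-specific increase into an apparently decisive one. The parallels can't say which choice matters, but limited imaging evidence offers a guide. A tinnitus increase from hand borders and top voxels can vanish in the same data with a template and a fixed voxel set. Borders appear to matter most and can affect patients disproportionately. The reason is unknown, and the template isn't necessarily right.

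Reanalyse before recruiting, keeping the original analysis as primary. Prepare an atlas template alongside borders drawn blind to group. In each, select the top 10% both by per-sound t-statistics and by a single F-test, and add a whole-mask average. Report every group difference with its interval. Then subtract each person's template amplitude from their hand-drawn amplitude and compare the groups on that value. Claim a firm replication only if the increase is of comparable size under both borders.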